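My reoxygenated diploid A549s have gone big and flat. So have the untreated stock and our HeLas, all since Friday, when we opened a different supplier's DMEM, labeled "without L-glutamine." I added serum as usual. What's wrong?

Your cells are almost certainly short of glutamine. Your old DMEM presumably contained it or a stable substitute, and serum supplies too little to compensate. A549 and HeLa both depend heavily on it, and cells that stop dividing often spread and flatten.

Check that the new bottle doesn't list GlutaMAX or alanyl-glutamine, then add L-glutamine to match your old formulation, usually 4 mM. That is 10 mL of 200 mM stock per 500 mL bottle. GlutaMAX at the same concentration also works and keeps better in the fridge. Compare glucose, pyruvate and bicarbonate too, since these vary between DMEMs, and refeed everything today.

If you have any old medium, feed one flask with it alongside. Mitotic cells should return in a day or two, with normal morphology following over a passage or so. Avoid splitting hard until then. If only the old medium rescues them, go back to that product. If neither does, test for mycoplasma, check the incubator and thaw fresh vials.

I would repeat the reoxygenation experiment from healthy stock even if those cells recover. Glutamine starvation is a second stress that can affect cell size, cycling and redox balance, so anything collected since Friday can't be attributed to oxygen alone.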